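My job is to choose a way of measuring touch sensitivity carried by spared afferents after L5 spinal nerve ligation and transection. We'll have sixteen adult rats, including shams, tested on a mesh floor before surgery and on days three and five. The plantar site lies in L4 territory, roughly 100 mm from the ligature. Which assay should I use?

Any withdrawal test will identify the afferents only by elimination, which fails if the eliminated nerve has had time to return. Rat L5 can do so, slipping past the knot as a translucent strand that conducts from the sciatic nerve by two weeks and gets to the paw in three to four. A threshold measured that late can't be assigned wholly to spared fibers.

But the axons have to cover the distance. At a generous 4 mm/day, they will have grown 20 mm by my last session, leaving them 80 mm short. Nothing I press on in the paw can have a regenerated L5 ending in it.

Ordinary von Frey testing will do. I'll habituate the rats, probe the same site each time, blind to surgery, and report the postoperative withdrawals as evoked through spared afferents.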